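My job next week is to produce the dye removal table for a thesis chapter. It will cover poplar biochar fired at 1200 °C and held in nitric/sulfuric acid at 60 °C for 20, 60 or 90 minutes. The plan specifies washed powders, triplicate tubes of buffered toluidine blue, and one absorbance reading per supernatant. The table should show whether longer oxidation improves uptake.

These percentages come from treating lost absorbance at one wavelength as lost dye, which assumes an unchanged spectrum. I can rely on the 20-minute preparation for usable readings. The longer treatments can add brown color, lowering apparent uptake, and slide the band about 35 nm redward, raising it. I could end up tabulating a false trend.

For the color, surface breakdown is my leading explanation. For the shift, binding to shed material competes with leached ions or pH drift changing the dye's form, and I have no favorite.

Blanking cannot move a peak back, so I need more than a blank. I'll shake each powder without dye under assay conditions, spin it out, check the pH, and put known dye into some of the liquid. The rest becomes my blank. After subtraction, every measurable band from this mixture and the real supernatant must match buffered dye in position and shape, and the addition must read true.

Powders that qualify get 100 × (ci − cf)/ci, using starting and corrected final concentrations. I'll list the others as unquantified and leave them unranked.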